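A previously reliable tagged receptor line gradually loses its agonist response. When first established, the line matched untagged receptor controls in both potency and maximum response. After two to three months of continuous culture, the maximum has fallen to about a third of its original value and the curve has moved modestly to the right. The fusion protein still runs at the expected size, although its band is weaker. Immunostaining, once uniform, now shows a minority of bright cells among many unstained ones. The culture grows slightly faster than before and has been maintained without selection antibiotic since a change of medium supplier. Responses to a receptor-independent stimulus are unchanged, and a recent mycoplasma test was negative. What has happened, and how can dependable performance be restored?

The culture has most likely been overtaken by cells that have silenced or lost the transgene. Without selection, these faster-growing cells gain ground, explaining the patchy staining, weaker band and lower maximum. Reduced expression in the remaining cells would account for the rightward shift. The original validation argues against a tag problem, and the control response shows that downstream signalling is intact.

- The best fix is to thaw an early vial into selection. Establish the antibiotic dose with a kill curve on parental cells in the new medium, then confirm uniform staining and the original agonist response.
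- If no early stock exists, sort the bright cells or clone by limiting dilution, and validate several clones. Antibiotic alone may fail because cells can retain resistance while silencing the receptor.
- If expression drifts again, rebuild with an inducible receptor at a defined locus, or link the resistance marker to the receptor through an IRES.

Growing the early vial in both media, if available, will check for a supplier effect. Distinguishing silencing from deletion is unnecessary for recovery.

Freeze master and working banks promptly, maintain selection, and replace cultures after about 15 passages or six weeks, sooner if performance slips. Track the percentage of positive cells and a reference agonist's EC50 and maximum, and repeat important measurements made during the decline.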